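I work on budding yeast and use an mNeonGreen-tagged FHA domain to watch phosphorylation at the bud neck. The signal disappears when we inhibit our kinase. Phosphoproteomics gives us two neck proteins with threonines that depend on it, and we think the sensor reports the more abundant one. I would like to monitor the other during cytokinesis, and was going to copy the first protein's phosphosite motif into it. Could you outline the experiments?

Copying the motif may give you the same reporter you have now. An FHA domain can be influenced by surfaces beyond the phosphopeptide, and one protein may dominate because its phosphosite is abundant, exposed, or slowly dephosphorylated. The support for this comes from limited bacterial imaging and structure prediction, so test both possibilities in yeast.

1. Establish the current target. Replace each candidate threonine with alanine and measure neck fluorescence relative to cytoplasm. Check morphology in your imaging medium. Removing the main site may leave no signal, even while the other remains phosphorylated.

2. Express several FHA domains with different peptide preferences in those strains. If they all depend on the same protein, suspect phosphosite availability, which motif editing may not overcome.

3. Exchange positions −2 to +3 as a diagnostic, and verify phosphorylation of both chimeras. If the original protein keeps the sensor and the other gains nothing, the local motif does not explain the choice.

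4. Model the domain with each whole phosphorylated protein, for example in AlphaFold3. Both may dock with similar confidence, so compare the interfaces and predicted aligned errors. Look for contacts found only with the true target, including ones outside the canonical binding loops.

5. Test such a contact from both sides, and spend most of your effort here. Change a couple of residues in the substrate, in the sensor, and in both. A non-recruiting FHA homolog can supply replacement loop residues. Reduced signal from either side supports the contact, provided phosphorylation and sensor abundance are unchanged. Inspect for bright aggregates, which can imitate lost binding.

6. Attempt retargeting in a strain lacking the original phosphosite. Screen other domains, or transfer the second surface together with the motif. Neither approach is proven. Accept new signal only if it needs your kinase and the new threonine, then retest with the original site restored if your cytokinesis experiments require it.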